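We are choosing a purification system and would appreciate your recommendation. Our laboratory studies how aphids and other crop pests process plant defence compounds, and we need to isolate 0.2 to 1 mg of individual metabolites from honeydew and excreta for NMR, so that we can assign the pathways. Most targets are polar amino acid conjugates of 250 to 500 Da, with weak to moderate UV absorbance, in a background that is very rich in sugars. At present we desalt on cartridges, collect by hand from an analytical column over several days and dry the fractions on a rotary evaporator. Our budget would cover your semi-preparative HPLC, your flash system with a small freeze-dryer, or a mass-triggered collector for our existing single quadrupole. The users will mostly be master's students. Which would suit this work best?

I recommend the semi-preparative HPLC, because loading capacity is your bottleneck. A 10 mm column takes about five times the load of a 4.6 mm column, and automated collection suits students.

1. Keep the cartridge step to remove sugars, checking the wash for lost targets.
2. Use an aqueous-compatible C18 column at 4 to 5 mL/min, with 0.1% formic acid and a shallow acetonitrile gradient.
3. Collect by time and locate weak absorbers with your single quadrupole.
4. Evaporate at 30 to 35 °C, or borrow a freeze-dryer for fragile conjugates.
5. Compare each isolate with fresh crude extract by LC-MS before assigning pathways. For example, a cyclic isothiocyanate conjugate can exchange its amino group for hydroxyl during purification, mimicking a transamination product.

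The mass-triggered collector would be better if a few dozen analytical injections supply enough material. Flash is unlikely to resolve similar conjugates to NMR purity. Before ordering, request a trial separation of your own honeydew extract.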